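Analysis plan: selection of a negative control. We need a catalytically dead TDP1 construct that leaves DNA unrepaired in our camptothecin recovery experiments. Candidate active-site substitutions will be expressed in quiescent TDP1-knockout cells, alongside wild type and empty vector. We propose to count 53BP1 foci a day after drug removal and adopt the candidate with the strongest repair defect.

Foci counts and physical break measurements can order mutants oppositely. H263A appears milder than H493R by foci, but worse by neutral comet at twice the camptothecin dose. If H263A cells signal their remaining breaks weakly, selection on foci would reject a strongly defective control even at matched doses.

We will therefore run both assays on every line, including those whose foci disappear, using one dose and culture format. Samples will be taken untreated, at washout and at 24 hours. Where tails outlast foci, we will choose the inactive candidate retaining the largest tail moment relative to its untreated control.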